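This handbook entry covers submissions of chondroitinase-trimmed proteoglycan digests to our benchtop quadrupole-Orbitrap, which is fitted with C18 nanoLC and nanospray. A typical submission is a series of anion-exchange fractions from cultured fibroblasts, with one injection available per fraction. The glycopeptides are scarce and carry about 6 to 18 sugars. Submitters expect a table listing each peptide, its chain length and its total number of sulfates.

1. Acquire in positive mode throughout. Although sulfate is labile, gentle ionization appears to remove little. Polarity switching takes time from weak precursors, and negative ions sequence poorly.

2. Start near 1.8 kV with 0.2% formic acid and in-source fragmentation off, so that precursors arrive intact.

3. Identify peptides by HCD. Require three b/y ions, the bare peptide or linker ladder, and m/z 362.11.

4. Count sulfates from MS1, because HCD can strip them all. Subtract the peptide, adducts and other modifications from the neutral monoisotopic mass. Match the remainder within 10 ppm to 993.2809 + 379.1115k + 79.9568s, for k disaccharides beyond the hexasaccharide and s sulfates.

5. Inspect fragments for peptide + 212.0086 Da. This marks phosphoxylose, whose phosphate would otherwise pass for sulfate.

6. Overlay chromatograms differing by one sulfate, because the supporting evidence comes from a single setup. Separated peaks support real glycoforms, whereas identical profiles may be source fragments. If loss looks substantial, soften the source and label existing counts as minimums.

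7. Report totals only, since positions probably require negative-mode fragmentation.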